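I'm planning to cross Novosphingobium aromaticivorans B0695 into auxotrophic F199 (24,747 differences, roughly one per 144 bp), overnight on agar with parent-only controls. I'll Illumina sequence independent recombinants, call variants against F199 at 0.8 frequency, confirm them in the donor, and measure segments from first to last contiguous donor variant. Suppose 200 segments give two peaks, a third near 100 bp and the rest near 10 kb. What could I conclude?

Your measurement gives minimum lengths, so I would first ask whether long tracts could masquerade as short ones. At your average density, a 10 kb tract covers about 70 variants and loses only a few hundred bases at its ends. To appear 100 bp long, it would have to sit in an almost variant-free region containing one tiny cluster. Variants are unevenly spaced, but this would have to happen for roughly 65 segments, which is unlikely. You can check directly by measuring each segment's maximum length between the flanking recipient alleles.

Going through the handling, overnight growth on agar allows repeated transfer and releases some DNA from dead cells, while selection favours tracts covering the auxotrophic locus. Those affect which events you recover and what you can say about their route, but they do not invent donor alleles. The parent-only plates cover reversion. Colony picking, extraction and library preparation could introduce a little donor DNA, but not enough to reach 0.8 frequency, and sequencing errors would rarely match the donor.

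The remaining issue is that one segment need not be one event. A single recipient allele retained by mismatch repair, or a missed call, splits a tract under your contiguity rule. Occasional missed calls would mostly leave kilobase pieces, so they are a poor explanation for a distinct 100 bp peak. Patchy repair could produce real short pieces, especially beside long tracts.

You could reasonably conclude that these recombinants carry two size classes of donor DNA, with tracts around 10 kb accounting for nearly all the replaced sequence and a substantial minority of short patches. Treat 100 bp as approximate, since it is at your marker resolution, and some short patches will be invisible. The peaks alone do not establish two transfer mechanisms. Map the short segments against the long ones, because clustering would favour mosaic processing of one incoming molecule, whereas isolated patches would suggest separate integrations.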